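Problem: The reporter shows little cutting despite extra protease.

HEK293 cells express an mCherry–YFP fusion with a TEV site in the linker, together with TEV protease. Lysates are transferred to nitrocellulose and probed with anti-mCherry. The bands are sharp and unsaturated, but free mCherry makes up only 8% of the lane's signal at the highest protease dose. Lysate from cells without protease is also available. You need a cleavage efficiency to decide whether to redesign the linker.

Possible cause: The blot may detect free mCherry much less efficiently than intact fusion. Estimates can be five to nine times too low, so half your reporter might already be cut. Sharp bands and linear exposure do not exclude this.

Remedy: Postpone the redesign until you have checked the number.

1. Probe the same lysates with anti-GFP, which recognizes YFP. For each antibody, calculate P/(P + U), where P is product signal and U is intact signal. Disagreement exposes bias.
2. Confirm without a transfer, for example by scaling FRET loss between uncut and fully cut controls.
3. To correct the mCherry figure, blot equal amounts of fully cut and uncut reporter together. Calculate k = P(fully cut)/U(uncut), then use f = P/(P + kU).

Evidence for this bias covers few conditions, and poor transfer is only a suspected cause, so determine k yourself. If it is near 1, your original figure stands. Meanwhile, report that the product accounts for 8% of the signal and that actual cleavage may be much higher.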